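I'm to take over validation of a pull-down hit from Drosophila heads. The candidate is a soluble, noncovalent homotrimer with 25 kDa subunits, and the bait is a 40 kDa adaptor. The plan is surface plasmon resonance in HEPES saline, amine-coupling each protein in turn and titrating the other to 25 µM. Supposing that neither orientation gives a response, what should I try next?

Swapping the proteins changes which one is tethered, but leaves the subunits packed together. Anything tucked inside a structure is invisible to a molecule that must touch it. I'm reminded of brain sections, where standard fixation makes neurons seem to lack nitric oxide synthase, probably by obscuring the antibody's site.

Here the packing itself could be the obstruction. Head extract may contain single subunits that the adaptor catches by a face enclosed in the purified trimer. I would then write off a real partner as background. That appears to explain one homodimer, which binds its bait only after dissociation. For a fly trimer it's a guess, so I need to test single subunits.

I'll make a sparse, lightly activated candidate surface and write down the immobilized response. Then I'll try 10 mM glycine for 30–60 seconds, edging from pH 3 toward 2, with running buffer between pulses. A singly tethered dimer should drop to half, so my trimer should settle at a third. A smaller loss could mean multiple tethers or incomplete separation, and would leave a negative undecided. Once it reaches a third, I'll inject the adaptor series again, with an unrelated analyte to reveal any acid-induced stickiness.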